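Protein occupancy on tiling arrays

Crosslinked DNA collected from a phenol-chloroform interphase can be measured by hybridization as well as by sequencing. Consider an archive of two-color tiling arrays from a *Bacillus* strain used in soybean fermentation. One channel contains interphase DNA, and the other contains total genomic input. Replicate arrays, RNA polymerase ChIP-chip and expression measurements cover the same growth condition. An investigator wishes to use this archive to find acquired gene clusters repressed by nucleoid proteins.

Search the arrays for long runs of low ratios as well as high ones. The extraction determines which complexes are recovered, so silencer-bound DNA that is depleted from the interphase reads low on any instrument. Rok domains in *Bacillus subtilis* score negative, and software that reports only enrichment would overlook such regions.

Convert the probe log ratios to robust z-scores and smooth them over a few hundred bases. As a starting point, call runs of about a kilobase or more whose median exceeds the 90th percentile. Then invert the track, derive a new threshold and collect a second, separate set.

Verify each negative run in the original interphase-to-input ratio, since subtracting polymerase signal can carve troughs at busy genes. Mask repetitive probes and those with weak input signal, and require low expression and agreement among arrays.

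Compare both sets with randomly placed intervals of equal length for AT content and mobile elements. Known silent islands help establish the sign for this strain and protocol, but naming the responsible protein takes binding or deletion evidence.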